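A threshold learned from strong examples can deny that weaker ones exist. The program FTMap recognises drug-binding pockets by how many simulated probe clusters they attract. Many real pockets in G protein-coupled receptors miss the score established for soluble proteins, probably because probes are divided among competing sites. Failure may thus reflect where the threshold came from.

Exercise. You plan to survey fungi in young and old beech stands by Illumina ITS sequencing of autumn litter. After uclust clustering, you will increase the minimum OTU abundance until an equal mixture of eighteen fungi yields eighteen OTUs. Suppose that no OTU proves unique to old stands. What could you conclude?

Solution. This threshold also comes from strong examples, so its mistakes would fall on weak ones. The mixture matches the soluble proteins, and scarce fungi the low-scoring pockets. Old-stand specialists could have been deleted and then declared absent. Such filtering can over-prune bacterial 16S surveys, which is reason to check here.

Conclude nothing about absence yet, and stop using eighteen as the target for filtering. Try the mild 16S convention, 0.005% of total reads, and inspect the litter OTUs lost at several nearby values. If the mixture remains several-fold too rich, search its extra sequences for chimeras and contamination, and test whether UPARSE or a denoiser reduces them before comparing stands again.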